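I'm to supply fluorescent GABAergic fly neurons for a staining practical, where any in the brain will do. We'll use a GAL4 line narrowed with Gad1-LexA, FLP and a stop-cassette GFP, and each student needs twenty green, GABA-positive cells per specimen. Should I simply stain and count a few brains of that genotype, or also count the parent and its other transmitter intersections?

This is a population described as a piece of a larger one, though the two are visualised differently. Such a piece can hold things never seen in the whole. Flip-outs apparently can mark many neurons outside the parent pattern, for reasons unknown, and mine might too. That would exaggerate any percentage of the parent that I quoted.

But it matters only if my answer depends on membership in the parent. A green, GABA-positive neuron serves the students equally well either way, and nobody will calculate a share or a remainder.

I'll take the simple route: stain a few intersection brains, count the double-positive cells, and use the cross if each comfortably exceeds twenty. The other genotypes couldn't change that decision.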